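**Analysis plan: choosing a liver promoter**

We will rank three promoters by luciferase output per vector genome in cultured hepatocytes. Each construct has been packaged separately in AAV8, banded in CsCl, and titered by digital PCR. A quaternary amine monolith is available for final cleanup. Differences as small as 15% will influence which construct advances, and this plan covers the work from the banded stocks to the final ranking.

**Rationale.** Equal genome doses may contain unequal shares of capsids exposing the VP1-unique region (VP1u). These appear less potent and could distort a close ranking. CsCl retains them, and without magnesium they largely overlap the main anion exchange peak. We will therefore polish every stock with 10 mM MgCl₂, since the customary 2 mM is unverified for AAV8.

**Preparation.**

1. Buffer A will contain 20 mM Tris-HCl at pH 9.0, 10 mM MgCl₂, 1% sucrose, and 0.001% poloxamer 188. Buffer B will also contain 1 M NaCl.
2. Stocks will be diluted in magnesium-free A to keep conductivity low. Equilibration and washing will use complete A.
3. A linear gradient to about 250 mM NaCl, followed by a strip, should release empty, main full, and late capsids in that order.
4. If resolution is poor, we will scout 2, 5, and 10 mM magnesium in small runs.
5. We will exclude the late peak by position, because its mixture of empty and full particles makes A260/A280 insufficient.
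6. Fractions will be neutralized promptly, as days at alkaline pH shift normal capsids later.

**Verification.** Reinjected fractions must return at their original conductivity. Intact particles will be probed with a VP1u-specific antibody, with capsids heated at 60°C for 15 minutes as the positive control. Late elution will not be scored as deamidation, which is only slightly higher in these particles.

**Analysis.** We will retiter the main pools and rank promoters across several matched genome doses, assaying late fractions alongside them. For a late genome fraction f with relative potency r, removal improves potency by 1/[1 − f(1 − r)], assuming additive activity. A late share near one sixth allows at most about 1.2-fold, enough to cross our threshold. Evidence for the potency deficit is marginal and limited to AAV8 in one cell line, so we will estimate r in our hepatocytes.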